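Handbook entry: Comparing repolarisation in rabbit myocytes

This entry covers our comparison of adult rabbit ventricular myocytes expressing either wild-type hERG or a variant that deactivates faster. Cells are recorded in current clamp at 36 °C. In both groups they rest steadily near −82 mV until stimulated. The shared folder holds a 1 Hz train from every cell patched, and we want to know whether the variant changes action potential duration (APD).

The standard comparison is APD at one paced rate, and its weakness appears in cells that beat by themselves. There, a stimulus can interrupt the late-diastolic drift through which a variant probably affects the next beat. These myocytes rest steadily at the same voltage in both groups, so there is no drift to interrupt. Use the paced comparison.

1. Confirm that each stimulus produced one action potential, since missed beats change the effective rate.
2. Skip the start of each train until APD settles, usually about a minute, because duration adapts gradually.
3. Average APD at 90% repolarisation over at least ten consecutive stable beats to reduce beat-to-beat noise.
4. Measure APD20, APD50, amplitude and maximum upstroke velocity too, so that changes in shape are recorded.
5. Compare the groups while accounting for the animal of origin, because cells from one heart are not independent.

Report the difference and its confidence interval as the variant's effect at 1 Hz. No unstimulated recordings are needed.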